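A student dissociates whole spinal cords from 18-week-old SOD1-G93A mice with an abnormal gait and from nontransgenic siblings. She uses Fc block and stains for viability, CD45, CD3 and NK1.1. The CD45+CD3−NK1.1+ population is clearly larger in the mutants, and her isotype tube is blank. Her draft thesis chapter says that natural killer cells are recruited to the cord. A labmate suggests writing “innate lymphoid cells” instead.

**1. Which wording do her data support?**

They support neither, because nothing in her gate excludes myeloid cells. Microglia and CD45-high F4/80+ cells can both be NK1.1-positive in affected cords. She can report more CD45+CD3−NK1.1+ cells, stating that these could be microglia, macrophages, NK cells or other innate lymphoid cells.

**2. Why doesn't the blank isotype settle it?**

It addresses nonspecific binding only. Diseased microglia upregulate Klrb1c, which encodes NK1.1, so perfectly specific staining can mark the wrong lineage.

**3. What experiment would decide the matter?**

She should repeat the stain with CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a added. After separating CX3CR1+ microglia and macrophages and other F4/80+ cells, she should count CD45-high CD3−NK1.1+NKp46+CD49b+ cells regardless of CD11b, using CD49a to distinguish type 1 innate lymphoid cells. Real accumulation will remain in that count. Since laboratories have reached different answers in this model, she should also backgate her original events onto CD45 versus CX3CR1 and test sorted microglia for Klrb1c herself.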